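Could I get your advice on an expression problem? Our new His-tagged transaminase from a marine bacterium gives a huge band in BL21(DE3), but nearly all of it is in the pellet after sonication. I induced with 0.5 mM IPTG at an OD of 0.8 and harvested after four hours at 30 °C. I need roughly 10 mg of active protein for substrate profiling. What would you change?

I'd induce colder and more gently, since the protein is probably being made faster than it can fold. Grow to OD 0.6, cool to 18 °C, add 0.1 mM IPTG and leave overnight. Sonicate on ice in 50 mM HEPES pH 8, 300 mM NaCl, 10% glycerol and 0.1 mM PLP, which often stabilizes transaminases.

Compare soluble activity in 50 mL cultures first. If it stays low:

- Try 0.5 M NaCl during lysis, as some marine enzymes need more salt.
- Coexpress GroEL/GroES, or use ArcticExpress at 12 °C for a cold-adapted enzyme.
- Fuse it to MBP or SUMO, leaving refolding as a last resort.

Assay your existing supernatant too. At just 2 mg of purified enzyme per liter, five liters would do.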